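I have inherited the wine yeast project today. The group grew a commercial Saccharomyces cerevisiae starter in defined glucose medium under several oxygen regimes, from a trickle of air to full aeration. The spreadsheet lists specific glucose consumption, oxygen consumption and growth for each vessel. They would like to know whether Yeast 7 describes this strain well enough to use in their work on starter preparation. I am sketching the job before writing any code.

Measurements spanning these regimes test different parts of a model. With ample oxygen, respiration supplies the energy and a false energy source can go unnoticed. With much glucose and little oxygen, the same fault can inflate growth. Yeast 7 has a loop that probably acts this way, running through the mitochondrial aspartate transport reaction r_1117. Its assigned protein, Agc1, is known for glutamate transport and aspartate-glutamate exchange, and neither matches the modeled reaction.

First I will fix r_1714 to each vessel's glucose rate and r_1992 to its oxygen rate, remembering that consumption is negative. Without the oxygen limit I would miss the move into fermentation altogether.

That still leaves the loop available, so the essential line is `model.reactions.get_by_id("r_1117").bounds = (0, 0)`. It applies to all vessels. The real exchanger stays open.

I don't know how much this will help for our wine strain, so I will maximize growth in both the edited and original models. My diagnostic plot will show predicted minus observed growth against glucose uptake divided by oxygen uptake. I expect smaller overshoots for the vessels on a trickle of air and almost no movement where the fit was good.

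If those vessels still overshoot, I will pick the worst, pin growth at its computed optimum and minimize the sum of absolute fluxes. A cycle that survives is probably there because growth needs it. Internal rates far beyond sugar uptake, or unusually large exchanges, will tell me where to look. I will look up the protein behind each step, shut unsupported steps singly, and recompute the full set each time.

ATP maintenance and rescaling come last. Fitting them earlier could make me report a model defect as a trait of wine yeast. My report needs slope and residuals too, because predictions can correlate well and all be too large. I must also tell the group that the edit is untested without oxygen, so it doesn't validate the model for anaerobic cellar fermentations.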